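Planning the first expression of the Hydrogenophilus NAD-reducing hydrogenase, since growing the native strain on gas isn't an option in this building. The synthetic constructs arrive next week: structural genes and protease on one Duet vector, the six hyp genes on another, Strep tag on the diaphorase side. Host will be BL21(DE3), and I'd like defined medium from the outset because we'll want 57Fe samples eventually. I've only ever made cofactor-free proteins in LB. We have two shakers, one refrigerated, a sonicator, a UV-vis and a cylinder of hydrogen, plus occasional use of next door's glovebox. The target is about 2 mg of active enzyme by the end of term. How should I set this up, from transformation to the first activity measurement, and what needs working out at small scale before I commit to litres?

I'd use M9 with slow, cool induction, optimising for activity because maturation usually limits yield.

1. Check that origins and resistances differ, co-transform, and preculture in M9 glucose.
2. Grow 50 mL cultures with thiamine, trace elements, 50 µM FeCl3 (later 57Fe) and NiCl2. Induce at OD 0.6 with 0.1 mM IPTG. Try lactose autoinduction alongside, since IPTG can give inactive enzyme.
3. Compare 18 and 25 °C, 24 and 48 hours, and 1, 5, 30 and 100 µM nickel. BL21 imports it poorly, but with HypA and HypB, 1 µM can suffice for the related Cupriavidus enzyme in autoinduction, and more can lower activity. The best dose varies between labs, so keep the lowest that gives you full activity. Include empty vectors.
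4. Sonicate, clarify and follow 340 nm at 50 °C in H2-saturated bis-Tris, pH 6.5, with 1 mM NAD+, 2 µM FMN and 1 mM TCEP. Use stoppered cuvettes, vent hydrogen safely and allow for a lag.
5. Strep-purify the winner to calculate the litres needed.

If extracts are inactive, check solubility and NADH-dependent benzyl viologen reduction. Diaphorase activity alone suggests failed nickel-site maturation or subunit loss.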